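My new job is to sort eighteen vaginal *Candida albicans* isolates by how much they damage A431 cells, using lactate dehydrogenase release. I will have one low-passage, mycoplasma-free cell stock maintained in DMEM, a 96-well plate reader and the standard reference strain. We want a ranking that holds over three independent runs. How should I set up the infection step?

The obvious concern is that aged or contaminated cells will leak enzyme unprovoked, but a young, clean stock puts that aside.

What bothers me more is choosing one environment for eighteen different organisms. If I inherit it from some other need, I may end up measuring who tolerates it. Photocatalyst comparisons go wrong this way: a solvent rich in DMSO keeps iridium complexes dissolved, but makes deazaflavin break down sooner and seem inferior.

My convenient solvent would be the cells' DMEM. Damage depends on hyphae, and most vaginal isolates barely filament in that medium without serum. The reference does, so I could have a convincing control beside a row of falsely harmless isolates.

I will therefore infect in serum-free, phenol red-free RPMI-1640, where most are known to filament. After starving confluent cells overnight in RPMI, I will add one yeast per 100 cells, meaning 500 for 50,000, and leave them for 24 hours. Before committing all eighteen, I will check that several form hyphae and consistently read above uninfected wells.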